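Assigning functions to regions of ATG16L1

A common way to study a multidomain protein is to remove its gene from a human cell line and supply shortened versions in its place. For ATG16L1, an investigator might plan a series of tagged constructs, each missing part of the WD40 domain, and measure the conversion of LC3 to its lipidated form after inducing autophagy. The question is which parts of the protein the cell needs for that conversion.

The severity of an ATG16L1 deletion does not follow its size. In reconstituted HeLa knockouts, loss of one WD40 repeat essentially abolishes canonical LC3 lipidation, but loss of the entire domain permits it. One possible reason is that the repeats form a closed propeller, which misfolds when left incomplete. A series of small deletions can therefore make dispensable repeats appear essential.

The domainless protein is nevertheless impaired. It delays induced autophagy by hours and leaves basal degradation of long-lived proteins near the knockout level, both of which a single late, stimulated sample can conceal.

A sound design expresses each repeat mutant stably beside full-length and domainless protein, with parental and knockout controls. Because laboratories obtain differing results, investigators should check their own lines by blotting ATG16L1 and LC3-II after 0, 1 and 6 hours of starvation, with and without bafilomycin. Each construct is then judged by LC3-II and p62 over 12 hours of starvation, and by a pulse-chase measurement of unstimulated turnover.

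Where the domainless protein lipidates, as expected, treat no repeat as required on the strength of its deletion, and call a construct fully functional only when both its timing and its turnover match full-length protein.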